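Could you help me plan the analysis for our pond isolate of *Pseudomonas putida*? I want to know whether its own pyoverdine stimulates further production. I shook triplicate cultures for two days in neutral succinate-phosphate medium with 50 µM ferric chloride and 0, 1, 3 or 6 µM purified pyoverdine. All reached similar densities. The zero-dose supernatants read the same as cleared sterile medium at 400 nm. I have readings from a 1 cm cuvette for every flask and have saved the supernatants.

Most people would subtract the added pigment and compare what remains with the untreated cultures, and that is the right plan here.

That comparison becomes misleading when a low dose of ferric chloride leaves the control starved and making abundant pyoverdine. The supplement then relieves starvation and seems inhibitory, which is the reason for switching to fresh ferrous sulfate. Your untreated cells grew without detectable pigment, so you already have a repressed baseline and can keep your medium.

1. Subtract the medium blank from each absorbance and divide by 0.019 to obtain total pyoverdine in µM.
2. Take away the 0, 1, 3 or 6 µM that you supplied.
3. Plot net production against dose, showing every flask, and estimate each difference from the control with a confidence interval.

A clear rise supports stimulation. Since binding is one-to-one, even your largest dose can tie up only a small share of the added iron. A rise would not prove receptor signaling, however, and a flat response would apply only to the iron level you tested.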